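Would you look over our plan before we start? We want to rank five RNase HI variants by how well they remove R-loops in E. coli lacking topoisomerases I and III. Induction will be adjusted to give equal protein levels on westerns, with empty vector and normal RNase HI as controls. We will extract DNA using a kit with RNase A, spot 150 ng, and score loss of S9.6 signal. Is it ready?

Most reviewers would ask about unequal expression, but your westerns deal with that. I would question the step where everything detected becomes an amount of one substance. If a second material registers, the estimate is too high, and ordinary controls may not expose it. People studying non-infectious virus-like particles face this when an assembly-defective protein still appears in the pellet, probably on membrane fragments, and is scored as particles.

Your second material is double-stranded RNA. S9.6 recognises it, and RNase A, which prefers single strands, can leave it behind. In this mutant it gives a strong signal that weakens when RNase HI is overproduced, possibly because R-loops promote the buildup of structured RNA fragments. Your controls could therefore look perfect while much of the signal you score as removed hybrid is RNA. The variants might be misordered as well.

Since rescue in cells cannot identify the signal, add a test in the tube before you proceed. Divide every sample, controls included, into two 300 ng aliquots. Give both about 2 units of RNase III and one commercial RNase H, and incubate for three hours at 37°C. Phenol/chloroform-extract, precipitate and spot equal amounts. If a double digest remains visible, digest longer. Rank the variants by how little RNase H-removable signal remains.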